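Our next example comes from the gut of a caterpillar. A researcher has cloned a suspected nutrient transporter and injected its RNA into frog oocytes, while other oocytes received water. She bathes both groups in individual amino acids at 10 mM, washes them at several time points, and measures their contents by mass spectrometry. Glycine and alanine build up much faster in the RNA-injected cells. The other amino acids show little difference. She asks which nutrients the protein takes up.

A hasty calculation would credit the transporter with all the glycine and alanine in each cell. Oocytes have amino acid pools and uptake systems of their own, so that would overstate its activity. The time points and the water-injected cells let us correct for both.

Some of you may have a different worry about this particular pair. When a mitochondrial carrier is purified in detergent and heated, 10 mM glycine or alanine can lift its melting temperature by something like half a degree to one degree without being a substrate. In that experiment, you would check whether carriers with unrelated substrates respond too. But look at what our researcher measured. She has amounts of amino acid inside washed cells. No part of her argument depends on resistance to unfolding, so that source of false hits is absent, and the standard analysis applies.

First, convert the mass spectrometer's signals to picomoles per oocyte, using calibration curves and internal standards.

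Second, plot content against time for each amino acid in each group. Fit the early stretch, where the rise is linear. The pool that was there at the outset goes into the intercept, and the slope gives the accumulation rate.

Third, subtract the slope for water-injected oocytes from the slope for RNA-injected oocytes of the same batch. That difference is the uptake associated with expressing the protein.

Fourth, repeat the calculation across batches from different frogs, and use the variation among batches for your uncertainty.

Finally, identify the compounds whose net rates are clearly above zero. If you want kinetic constants, measure those rates over a range of concentrations and fit a saturation curve.

If glycine and alanine pass those ordinary checks, she should report them as transported in this system. Plenty of proteins really do carry these two amino acids, and measuring uptake is how we find out.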